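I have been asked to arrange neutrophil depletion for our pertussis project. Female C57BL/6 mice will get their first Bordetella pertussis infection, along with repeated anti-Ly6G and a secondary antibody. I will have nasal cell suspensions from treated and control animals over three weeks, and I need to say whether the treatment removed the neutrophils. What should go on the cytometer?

I need Siglec-F in the panel. In this model, the regimen lowers nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones, for reasons that remain unsettled. One pooled number could therefore look reassuring while a subset persists. Labs differ in what they find, so I must check the pattern in our mice. The injected antibody masks surface Ly6G, which means staining Ly6G after fixation and permeabilisation. At every harvest, I will compare each subset's absolute count with infected controls from the same day, and only then say what we depleted.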